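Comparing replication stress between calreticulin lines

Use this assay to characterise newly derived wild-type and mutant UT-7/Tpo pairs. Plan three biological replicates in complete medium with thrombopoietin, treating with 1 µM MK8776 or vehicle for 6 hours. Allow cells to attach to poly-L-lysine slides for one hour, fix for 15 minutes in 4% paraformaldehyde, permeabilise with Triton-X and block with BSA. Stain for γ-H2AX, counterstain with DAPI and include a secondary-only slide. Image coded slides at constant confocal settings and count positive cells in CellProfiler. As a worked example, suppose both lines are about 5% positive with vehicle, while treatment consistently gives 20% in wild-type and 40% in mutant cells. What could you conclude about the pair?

I'll follow the signal from its source. CHK1 inhibition causes excess origin firing and fork breakage, producing γ-H2AX mainly in replicating cells. Could the mutant simply have more cells in S phase? The increases are 15 and 35 percentage points, so it would need about 2.3 times as many, which is unlikely with both lines growing in thrombopoietin. Apoptosis also generates γ-H2AX, but at six hours I expect replication damage to dominate, and DAPI would reveal fragmented nuclei.

Next the cells spend an hour attaching, when signal could fade or damaged cells could fail to stick. To turn a true 40% into 20%, the wild-type slide would have to lose over 60% of its positive cells selectively, or half would have to clear their signal. Poly-L-lysine attachment is largely electrostatic, and γ-H2AX generally takes hours to resolve, so neither seems likely. Fixation then retains the chromatin-bound mark, and staining and counting are shared.

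I would conclude that this mutant line suffers more DNA damage signalling after CHK1 inhibition, consistent with greater reliance on CHK1 to contain replication stress. The assay detects no baseline difference. Agreement across the other independently derived pairs would tie that sensitivity to mutant calreticulin.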